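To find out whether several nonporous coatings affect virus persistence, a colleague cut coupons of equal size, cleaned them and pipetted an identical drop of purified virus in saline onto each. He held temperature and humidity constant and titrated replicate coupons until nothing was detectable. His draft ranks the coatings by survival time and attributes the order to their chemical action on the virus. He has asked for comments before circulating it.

Match the infectious units per area actually wetted before ranking these coatings. Spread the same dose and volume across the same marked area on each, and watch that the liquid neither pulls back nor runs out. Where that fails, measure each drop's footprint and use a concentration of target density × footprint / volume, stating the resulting doses and drying times.

The draft assumes that identical drops are equivalent inocula. However, a repellent coating gathers its drop into a small, dense deposit, and dense deposits remain detectable longer. A tenfold density difference can shift survival severalfold, enough to reorder the list. Equal coupons and smaller drops do not fix this, nor does simply recording footprints.

Include a tenfold lower density on every coating, then graph survival time against density on logarithmic axes. One shared curve points to density, whereas gaps at equal density point to other coating effects. Drying speed may still contribute, since it has not been fully separated from density. If he wants to describe natural splashes instead, he can keep his design, report its densities and drop the chemical claim.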